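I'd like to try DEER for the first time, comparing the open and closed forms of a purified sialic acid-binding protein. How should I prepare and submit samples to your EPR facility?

Prepare a doubly spin-labeled protein as matched samples with and without sialic acid. I can't speak for a particular facility, so confirm tube size, booking and shipping with its staff first. These are typical Q-band conditions.

- Place one exposed cysteine on each lobe, removing other accessible ones. Use MMM or mtsslWizard to find pairs 2 to 6 nm apart that change by at least 0.5 nm.
- Reduce with DTT, desalt thoroughly, and immediately add tenfold MTSL per cysteine overnight at 4 °C. Remove free label by SEC, without reductant.
- Check labeling by continuous-wave EPR or intact mass, and confirm binding by ITC.
- Prepare 20 to 50 µM protein in D2O buffer with 20 to 30% deuterated glycerol, adding 1 mM neutralized sialic acid to the closed sample. Allow about 60 µL per 3 mm quartz tube, or 15 µL per 1.6 mm tube.
- Freeze in liquid nitrogen and send in a dry shipper, listing concentrations, buffer and predicted distances. Measurements usually run near 50 K.

These proteins can retain ligand from expression, so if the apo sample looks closed, unfold, wash and refold it. If glycerol shifts the equilibrium, try ethylene glycol. Include a singly labeled control to reveal aggregation, and warn staff that nitrogen trapped in tubes can burst them on warming.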